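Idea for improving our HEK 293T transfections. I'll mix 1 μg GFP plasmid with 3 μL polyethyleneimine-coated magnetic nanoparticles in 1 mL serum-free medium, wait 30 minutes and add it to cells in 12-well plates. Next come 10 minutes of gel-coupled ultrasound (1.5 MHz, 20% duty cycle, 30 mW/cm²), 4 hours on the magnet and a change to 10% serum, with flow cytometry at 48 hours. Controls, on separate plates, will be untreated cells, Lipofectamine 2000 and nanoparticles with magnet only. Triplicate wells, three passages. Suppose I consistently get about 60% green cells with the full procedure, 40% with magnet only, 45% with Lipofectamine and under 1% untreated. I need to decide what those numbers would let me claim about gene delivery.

If the claim later proved wrong despite good controls, the likeliest hidden step would be cell loss before cytometry, since percent green describes only the cells recovered. To turn 40% into 60% by selection alone, however, ultrasound would have to remove at least a third of all cells, exclusively untransfected ones. That is implausible at a mild 30 mW/cm², especially as particle-laden cells should be the more vulnerable.

Another possibility is that nanoparticles raise background fluorescence, which untreated cells would not reveal. The magnet-only wells receive the same particles, though, and iron oxide mainly changes scatter, whereas GFP in 293T cells is usually far brighter than background. An artefact of 20 percentage points is unlikely.

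Finally, the sonicated plate gets extra handling and perhaps ten more minutes with the complexes. Against four hours on a magnet, that is too little to plausibly explain the gain, although a sham exposure with the transducer off would be an easy refinement.

The numbers would therefore support the claim that adding ultrasound improves nanoparticle-mediated gene delivery in these cells, raising the GFP-expressing fraction at 48 hours from about 40% to 60%, or 1.5-fold. The procedure would also beat Lipofectamine 2000 by about 15 points under the conditions tested, a qualification worth keeping because optimised Lipofectamine often exceeds 45% in 293T cells. The results would not by themselves establish a mechanism such as sonoporation, lower toxicity or greater total protein yield.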